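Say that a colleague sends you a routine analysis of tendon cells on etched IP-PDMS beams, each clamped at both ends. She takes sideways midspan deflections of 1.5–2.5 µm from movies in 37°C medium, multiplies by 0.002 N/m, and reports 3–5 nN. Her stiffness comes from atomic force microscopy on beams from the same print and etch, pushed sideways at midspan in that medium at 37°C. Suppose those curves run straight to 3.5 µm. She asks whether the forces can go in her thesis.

They can. What matters in reviewing this conversion is whether the stiffness describes the beam that the cells actually pulled on. Trouble arises with slender etched IP-PDMS beams when someone borrows a value measured in air, which can be about six times the wet one, or relies on a model, which can fall several times short.

Her value was measured in the culture medium at the culture temperature. The calibration beams shared the printing and etching of the experimental ones, and the probe loaded them at the same place and in the same direction as the cells. Her largest deflection, 2.5 µm, also lies inside the straight part of her curves, so a single spring constant covers all her data.

That leaves the arithmetic. A stiffness of 0.002 N/m is 2 nN per micrometer, so F = kδ gives 3 nN at 1.5 µm and 5 nN at 2.5 µm. The analysis is sound, and she should put the forces in her thesis as calculated.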